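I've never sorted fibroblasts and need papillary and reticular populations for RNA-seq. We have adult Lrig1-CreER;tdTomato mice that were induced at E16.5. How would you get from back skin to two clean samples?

I'd sort both populations from each mouse using tdTomato plus Sca1, which marks adult lower dermal fibroblasts. Red alone doesn't mean papillary: efficient E16.5 induction also labels dermal sheath, reticular fibroblasts and occasional cells in the fat, while sparse induction marks mainly arrector pili and dermal papillae. Expect enriched rather than pure samples. Check tdTomato and Sca1 by layer on sections and do one practice sort first.

Shave telogen back skin, scrape off fat and muscle, and float it dermis down on dispase (about 2.5 mg/ml) for an hour at 37°C. Scrape away the epidermis, mince, and digest in 2 mg/ml collagenase with 0.1 mg/ml DNase I for about an hour, shaking at 37°C. Quench with cold serum-containing buffer, filter at 70 then 40 µm, and stain on ice.

Gate live singlets that are PDGFRα-positive and negative for CD45, CD31 and EpCAM, since Lrig1 also labels keratinocytes. Collect tdTomato-positive, Sca1-negative cells as papillary-enriched and tdTomato-negative, Sca1-positive cells as reticular-enriched, keeping double positives and the very Sca1-high, largely hypodermal cells separate. Excluding integrin α8-positive cells reduces sheath and arrector pili contamination. Set gates with Cre-negative and fluorescence-minus-one controls, and avoid PE, which overlaps tdTomato.

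Using a 100 µm nozzle, sort 5,000 to 20,000 cells into lysis buffer for low-input libraries, from at least four mice. Reanalyse a little sorted into ordinary buffer for purity. If labelling is sparse, or many deep red cells lack Sca1, single-cell RNA-seq is better, as CD26 separates adult layers poorly.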